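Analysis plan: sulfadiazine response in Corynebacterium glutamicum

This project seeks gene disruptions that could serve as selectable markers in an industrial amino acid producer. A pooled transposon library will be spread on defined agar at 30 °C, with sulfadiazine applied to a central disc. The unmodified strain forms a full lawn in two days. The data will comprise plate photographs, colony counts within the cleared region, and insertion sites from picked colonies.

No negative conclusion will be drawn at two days. Sulfonamide-resistant cells may grow so slowly under drug that they remain invisible long after the lawn is complete. E. coli needs about a week, and we have no established timing for this species. We will therefore count zone colonies daily for at least seven days on library and parent-only plates, scoring when the library's excess over the parent levels off. Retests will receive the same incubation. Persistently empty zones will be reported as no resistance detected under these conditions, with the duration stated.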